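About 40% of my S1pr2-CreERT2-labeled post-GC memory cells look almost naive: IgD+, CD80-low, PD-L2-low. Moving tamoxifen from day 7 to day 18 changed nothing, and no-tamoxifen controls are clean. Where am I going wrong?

Probably only in calling them all post-GC. S1pr2-CreERT2 can also label activated B cells that become IgD-positive, CD80-low, PD-L2-low memory without entering a GC. These keep forming throughout the response, so later tamoxifen wouldn't remove them, and your controls argue against leak.

This may not hold in every system, so add CD73 and sequence V genes from a few dozen, alongside naive and switched cells. Few or no mutations would fit GC-independent origin, while heavier mutation supports GC passage.

Before sequencing, exclude naive cells stuck to labeled GC cells or their fragments. Compare reporter brightness and pulse width between your IgD-positive and switched cells. If they are dimmer or wider, tighten the gates, add EDTA, and dissociate more gently. Under the microscope, real labeling fills the cell. Also run unimmunized mice given tamoxifen, where similar absolute numbers would indicate background responses or occasional recombination in naive cells.

To separate the two origins, cross in a division reporter (Vav-tTA with tetO-H2B-mCherry, using ZsGreen as the fate label) and give doxycycline for six days, starting three days before tamoxifen. Memory cells as mCherry-low as GC cells are predominantly GC-derived, while bright ones have divided little and probably bypassed the GC.

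Otherwise, gate on labeled IgM-negative, IgD-negative cells and limit your conclusions to switched memory, since this can lose half the GC-derived cells. Report the rest as a separate fate-mapped subset. A two-color antigen probe helps establish specificity, but gating on it can enrich the GC-independent cells.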